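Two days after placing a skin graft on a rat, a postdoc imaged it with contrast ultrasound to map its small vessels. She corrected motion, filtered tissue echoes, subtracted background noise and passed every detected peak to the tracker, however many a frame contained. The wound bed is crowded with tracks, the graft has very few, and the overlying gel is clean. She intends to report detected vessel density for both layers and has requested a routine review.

Every peak reached the tracker, which means the graft never competed with the wound bed for a fixed number of detections. A sparse layer beside a brilliant one deserves suspicion when software retains only a set number of the strongest peaks and frames keep hitting that number. One would then reprocess without the quota before offering a biological explanation. Her pipeline has no quota to remove.

Accepting all peaks can admit false ones, but she suppressed clutter and noise beforehand, and the clean gel is reassuring. The analysis can go forward in the normal way. She should outline graft and bed on the anatomical image, render tracks that persist for 10 or more consecutive frames, and calculate the fraction of each outline occupied by vessels. Both layers should use the same recording duration and pixel size.

Few tracks are plausible in such a young graft. As in any report of this kind, she should state her filter settings and describe the values as detected density, since very slow flow or weak echoes can escape reconstruction.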